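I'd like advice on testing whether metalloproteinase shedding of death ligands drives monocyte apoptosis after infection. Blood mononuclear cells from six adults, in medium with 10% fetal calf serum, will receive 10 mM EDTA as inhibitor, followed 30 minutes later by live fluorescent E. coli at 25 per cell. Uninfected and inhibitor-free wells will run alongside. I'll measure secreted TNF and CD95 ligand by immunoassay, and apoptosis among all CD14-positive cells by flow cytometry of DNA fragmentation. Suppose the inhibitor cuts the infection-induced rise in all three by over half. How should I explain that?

Your medium contains only about 1–2 mM calcium and magnesium combined, so 10 mM EDTA will strip both, along with the zinc that metalloproteinases need. That disables integrin-mediated binding and complement opsonisation, and should substantially reduce bacterial uptake. Fewer infected monocytes could lower TNF, CD95 ligand and apoptosis together, especially as you score all CD14-positive cells. Chelation also disrupts calcium signalling.

Repeat with a hydroxamate inhibitor such as TAPI-1 or GM6001. Use the bacterial fluorescence, quenching extracellular signal, to confirm equal uptake and compare apoptosis at matched loads. Ligand-neutralising antibodies would test the link to death.

Report the EDTA result as dependence on divalent cations, quite possibly through reduced uptake. It would not establish that shedding drives apoptosis.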